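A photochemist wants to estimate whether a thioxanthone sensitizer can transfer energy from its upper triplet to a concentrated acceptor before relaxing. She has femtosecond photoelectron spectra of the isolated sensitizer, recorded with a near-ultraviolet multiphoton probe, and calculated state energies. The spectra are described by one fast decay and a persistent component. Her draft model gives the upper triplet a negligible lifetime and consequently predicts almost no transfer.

The transfer fraction is kq[Q]τ/(1 + kq[Q]τ), where kq is the transfer rate constant, [Q] the acceptor concentration and τ the upper triplet's lifetime. The prediction therefore depends on whether the spectra constrain τ.

For filling rate a and emptying rate b = 1/τ, the population is

P(t) = a[exp(−at) − exp(−bt)]/(b − a).

Its signal is σP(t), with σ the ionization cross section. This becomes negligible either when b greatly exceeds a or when σ is tiny. Only the first case implies a short lifetime.

Because ionization favors removing the excited electron while retaining the hole, appreciable σ generally requires

eKE ≈ E(probe) − [E(cation with that hole) − E(excited state)] > 0,

with both energies evaluated at the excited state's geometry.

She should evaluate this for every state, above all for triplets without low-lying singlet analogues. A marginal or negative answer leaves τ undetermined, though it does not demonstrate a slow step. She then needs a higher-energy probe or transient absorption. Since lifetimes depend on the medium, absorption in her reaction solvent should supply the model's τ.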